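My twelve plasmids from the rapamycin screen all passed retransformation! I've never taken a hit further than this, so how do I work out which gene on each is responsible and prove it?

Sequence the insert ends, then test the candidate genes singly. Assuming this is a yeast genomic library, I'd proceed like this:

- Read both junctions with vector primers and map them in SGD. Group overlapping clones, since your twelve may represent only a few loci, and the shared region usually contains the answer.
- Prioritize anything connected to TOR signaling, but keep truncated ORFs on the list because fragments can be active. If one runs into the vector, translate to the first stop and treat it as a mutant allele.
- Clone each candidate, full length and untagged, from wild-type DNA into the same vector with about 500 to 1,000 bp upstream and 300 bp downstream. A C-terminal tag, like a vector-encoded tail, can sometimes give activity the normal protein lacks. For crowded inserts, narrow things first with restriction deletions.
- Put an early frameshift or stop into the winning gene on the original plasmid. Together, resistance from the untagged gene alone and loss of resistance in this mutant are your proof.

Spot tenfold dilutions of three transformants per construct on selective plates without drug, at your screening dose, and at about half and twice that. Always include empty vector and the parent plasmid, and use several transformants because spontaneous fpr1 mutants are fully resistant.

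If no single gene works, check the clones' sequences, rebuild any truncated ORF exactly as the library plasmid encodes it, and try adjacent pairs. Once you have the gene, test whether its deletion is rapamycin sensitive, though it needn't be, and try an unrelated drug such as cycloheximide to spot general drug resistance.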